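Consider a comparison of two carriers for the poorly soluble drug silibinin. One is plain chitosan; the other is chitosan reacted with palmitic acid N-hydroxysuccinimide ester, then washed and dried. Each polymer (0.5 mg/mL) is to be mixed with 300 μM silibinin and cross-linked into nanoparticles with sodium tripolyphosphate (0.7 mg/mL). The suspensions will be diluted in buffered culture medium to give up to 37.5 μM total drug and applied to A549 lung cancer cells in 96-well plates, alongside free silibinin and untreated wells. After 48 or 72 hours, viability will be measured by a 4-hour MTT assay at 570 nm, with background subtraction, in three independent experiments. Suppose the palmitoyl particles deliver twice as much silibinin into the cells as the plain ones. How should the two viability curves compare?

Tripolyphosphate gelation relies on chitosan's protonated amines, some of which palmitoylation consumes. Partial substitution normally leaves plenty for cross-linking, however, and the stipulated doubling of delivery already includes any differences in particle formation, loading or settling.

MTT is most straightforward with soluble compounds that neither reduce the dye nor scatter light. Some flavonoids reduce it directly, but silibinin lacks the catechol group of the strongest offenders, and at 37.5 μM or less its contribution should be small beside that of the cells. Particle turbidity should also be minor after background subtraction. Either would have to differ appreciably between formulations to reverse their order.

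The carrier could itself affect viability, since a cationic polymer bearing fatty chains can disturb membranes. The top dose is an eightfold dilution, giving at most roughly 60 μg/mL polymer. Cross-linked chitosan is weakly charged at medium pH and usually well tolerated at that level, so carrier toxicity is unlikely to dominate. Matched empty particles would confirm this and, in cell-free wells, check the optical background.

The palmitoyl curve should therefore lie below the plain-chitosan curve wherever silibinin is active, shifted roughly twofold towards lower total drug concentrations if the doubling holds across doses. About 19 μM in palmitoyl particles should match 37.5 μM in plain ones. This does not mean half the viability at each dose. Silibinin is only modestly potent, so the curves should converge at low doses, separate most near the top, probably more clearly at 72 hours, and may never reach 50% inhibition.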